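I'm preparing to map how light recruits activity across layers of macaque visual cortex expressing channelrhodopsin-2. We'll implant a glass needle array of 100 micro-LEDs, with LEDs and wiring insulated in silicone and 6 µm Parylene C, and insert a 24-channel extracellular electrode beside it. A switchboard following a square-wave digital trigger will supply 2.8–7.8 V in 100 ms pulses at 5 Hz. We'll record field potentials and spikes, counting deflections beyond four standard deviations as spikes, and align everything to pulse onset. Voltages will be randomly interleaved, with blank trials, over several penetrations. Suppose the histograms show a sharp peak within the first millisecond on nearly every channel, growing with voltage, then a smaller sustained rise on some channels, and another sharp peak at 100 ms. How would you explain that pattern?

The timing is your best clue. Channelrhodopsin-2 opens over roughly a millisecond, and the membrane must then charge to threshold, so directly driven spikes usually take a few milliseconds and vary in latency with depth and expression. A peak within the first millisecond on nearly every channel is too early and too uniform. The second peak coincides with switch-off, whereas neural rebound would come later and be more dispersed.

Both peaks fit capacitive coupling from the LED drive. Silicone and Parylene block direct current, but they also form a dielectric between the wiring and tissue, so fast voltage edges still couple through. You are switching volts beside an electrode detecting tens of microvolts, so roughly one part in a hundred thousand could cross your threshold. Filtered transients look like spikes and grow with voltage. Interleaving and blank trials won't expose them, because blanks have no voltage edge. Light striking the contacts could add a photoelectric transient, although that should favour the best-lit channels.

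The sustained rise is different. Edge coupling and filter ringing should usually fade within a few milliseconds, so they are unlikely to explain crossings throughout 100 ms on selected channels, unless the amplifier saturates or the supply adds noise while on.

I would read the two sharp peaks as switching artefacts and the smaller sustained rise as the probable neural response. Inspect the raw traces, exclude a few milliseconds around each edge according to the measured recovery, and confirm that the remaining events have proper spike waveforms and refractory periods. Run the same pulses in saline and, ideally, in cortex without opsin, and try ramping the drive and improving the shielding. Build the laminar map from the validated sustained spikes, treating early field potentials and any latencies within the excluded window as unreliable.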